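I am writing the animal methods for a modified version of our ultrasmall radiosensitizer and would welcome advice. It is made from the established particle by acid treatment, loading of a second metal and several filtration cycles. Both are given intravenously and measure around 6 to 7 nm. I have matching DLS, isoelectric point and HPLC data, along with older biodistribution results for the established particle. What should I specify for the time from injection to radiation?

Most people would copy the established interval and cite the matching characterization. Those assays cannot support that choice at this size. Processing may selectively discard the smallest particles, which contribute little to a DLS signal dominated by larger ones. Renal filtration changes so steeply here that an unseen 1–2 nm could turn a short circulation into one lasting many hours.

Write that the interval will be determined experimentally, as follows.

First, measure both particles by Taylor dispersion coupled to ICP-MS, rerunning the established one alongside the new. Model each trace as summed Gaussians so that fragments are treated separately. A component with mean elution time t and temporal variance σ², in a capillary of radius r, has D = r²t/(24σ²). Its diameter is kT/(3πηD), kT being thermal energy and η viscosity. Equal diameters do not excuse you from the animal work.

Second, inject the intended treatment dose into your tumor model. Allow at least three animals for each particle at 1 hour, 4 hours, 24 hours, 7 days and the established interval. Determine each metal in tumor, blood, liver, spleen, kidney and the healthy tissues you will irradiate.

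Third, and most importantly, plot tumor, blood and neighboring tissue together. Choose a time for each particle when the last two are low and the first is still high. Treating at peak uptake risks boosting the dose to healthy tissue if circulation remains heavy. Insert extra times wherever the fall in blood is poorly located.

Fourth, look for the injected metal ratio in the tissues, treating agreement as partial evidence of stability. Add liver histology and enzymes if more material collects there.

Finally, commit to including groups with identical timing if the selected intervals differ, so that schedule is not mistaken for composition.

This advice rests on sparse mouse data that establish no universal waiting time. Your time course is the check.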